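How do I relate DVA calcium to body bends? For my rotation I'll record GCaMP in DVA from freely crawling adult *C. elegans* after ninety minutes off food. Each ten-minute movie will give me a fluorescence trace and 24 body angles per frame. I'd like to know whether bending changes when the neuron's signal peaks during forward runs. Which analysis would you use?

Accepted answer: Most people would start by correlating fluorescence with summed absolute angles across the whole movie. Both the long correlation and the sum miss what happens here. Around DVA peaks in fasted, forward-crawling adults, there is on average a brief gain in undulation and a loss of turning, without a clear change in overall bending.

To see it, derive eigenworms by PCA of pooled wild-type postures. Take each signed angle's temporal mean out, project, and add the means back once you have reconstructed. The shape built from the first two eigenworms is undulation, and the shape built from the remaining ones is turning. Total the absolute angles per frame for these two and for the measured posture.

Pick peaks only during forward movement, rejecting pauses as well as reversals, because DVA activity climbs in both. Compare one to two seconds before each peak with an equal window after, using worms as replicates.

This gives an association and won't tell you whether DVA drives or senses the change. Run the three peak-aligned averages even if your whole-movie correlation is negligible.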